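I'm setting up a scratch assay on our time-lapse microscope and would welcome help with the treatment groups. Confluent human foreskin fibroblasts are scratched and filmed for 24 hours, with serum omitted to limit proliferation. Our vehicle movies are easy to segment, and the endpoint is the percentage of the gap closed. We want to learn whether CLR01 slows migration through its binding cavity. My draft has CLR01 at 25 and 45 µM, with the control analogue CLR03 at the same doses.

Your control could slow closure simply by injuring the monolayer. A real CLR01 effect would then look nonspecific, because both gaps would stay open. After a day without serum, these fibroblasts can lose viability with CLR03 above 16.7 µM, yet they cope with CLR01 at 50 µM. The exact threshold is not well known, so check it in your confluent cultures.

1. Treat unscratched monolayers with each compound at 5, 15, 20, 25, 35 and 45 µM for 24 hours in the imaging medium. Accept doses that preserve at least 90% of vehicle MTT signal and nuclear count.
2. Film matched pairs only at doses accepted for both compounds. Start with 5 and 15 µM.
3. Judge higher CLR01 doses against vehicle, with viability measured on the same day. If only these slow migration, state that the cavity's role has not been tested.
4. Lower the paired dose if CLR03 reduces both closure and cell number. Adjusting for density is insufficient, because surviving cells may also crawl abnormally.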